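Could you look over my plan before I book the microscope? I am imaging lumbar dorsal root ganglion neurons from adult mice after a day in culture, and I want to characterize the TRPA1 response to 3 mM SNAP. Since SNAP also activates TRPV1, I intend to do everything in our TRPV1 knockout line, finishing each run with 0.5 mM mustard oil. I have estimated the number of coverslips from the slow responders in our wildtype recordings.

Run a pilot before booking, because your estimate could be some twentyfold too optimistic. TRPV1 deletion can push slow, TRPA1-mediated SNAP responses down to background even while that much mustard oil still works. Support for this is limited and findings vary among labs and agonists, with lidocaine and hemin responses largely persisting, so test your own line.

Record amplitudes and responder percentages during five minutes of SNAP in wildtype cells, each single knockout and double knockouts. Score onsets after about a minute as slow. Include wildtype coverslips given 1 µM BCTC or 100 µM AP-18 three minutes beforehand, to block TRPV1 or TRPA1 respectively.

If slow responses are sensitive to AP-18 and survive effective TRPV1 blockade, yet vanish in your line, suspect weakened TRPA1. Try ten minutes of pretreatment with 100 µM forskolin and 50 µM m-3M3FBS, alongside untreated knockouts. Treated double knockouts should stay at background but respond to ATP.

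Should the loss appear, use wildtype cells with BCTC to characterize the unsensitized response.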